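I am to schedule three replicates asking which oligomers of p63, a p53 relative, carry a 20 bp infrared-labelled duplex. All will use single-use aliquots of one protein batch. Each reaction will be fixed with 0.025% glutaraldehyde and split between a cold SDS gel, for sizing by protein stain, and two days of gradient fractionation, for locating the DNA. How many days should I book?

Drift between protein preparations is the obvious worry, but one aliquoted batch takes care of that.

What strikes me is that most of the time goes on a detour, needed only if the direct measurement loses its signal. Disruption can wreck a specimen while leaving the little that a detector needs. Tween-20, used to break up membrane vesicles, can actually raise their count in an assay for two surface proteins, probably because the fragments still carry both.

Here the supposed eraser is SDS, which is expected to strip off the duplex because glutaraldehyde reacts poorly with it. If that expectation is wrong, I will spend six days on gradients while the answer sits unscanned in my gels.

With mildly fixed p53, a short duplex does travel with the tetramer and larger assemblies through cold SDS electrophoresis. The reason is unknown, so I can only suspect that p63 behaves alike.

I will book one pilot day first. I'll titrate fresh glutaraldehyde from 0.01% to 0.5%, fixing for 20 minutes, and include unfixed and probe-only lanes. Samples will go unheated onto a 4–12% gel at 4°C, to be scanned for dye, stained and overlaid. If a low dose captures the oligomers with dye in them, and neither control has dye there, I'll book three more days, with one gel per replicate reporting both size and DNA carriage.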